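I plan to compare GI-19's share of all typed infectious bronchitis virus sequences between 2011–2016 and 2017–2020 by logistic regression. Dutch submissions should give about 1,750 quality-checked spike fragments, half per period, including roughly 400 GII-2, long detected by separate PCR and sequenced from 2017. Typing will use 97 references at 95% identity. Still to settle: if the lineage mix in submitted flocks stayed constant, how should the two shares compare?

The thing to check is whether a virus had the same chance of entering your denominator in both periods. GII-2 was being detected before 2017 but was not sequenced, so its arrival in the sequence collection reflects a change in laboratory practice. Every GII-2 sequence added lowers the share of all the other lineages, even if nothing changes in the flocks.

On your numbers, that effect is large. You have about 875 sequences per period, and essentially all 400 GII-2 sequences fall in the second. That leaves about 475 later sequences from the lineages that made up the whole of the earlier set. With a constant mix, GI-19's later share would therefore be 475/875, or roughly 0.54, times its earlier share.

For illustration, if GI-19 accounted for 40% of the early sequences, you would have 350 of 875 before 2017 and about 190 of 875 afterwards, or 22%. Logistic regression would return an odds ratio of roughly 0.4 with a very small P value. A real increase in GI-19 could equally be hidden or reversed. Accurate typing against the references cannot correct this, because the bias arises when samples are selected for sequencing.

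You should expect GI-19's share to fall by nearly half with no change in the underlying lineage mix. I would exclude GII-2 from both periods and model GI-19 as a share of the lineages sequenced throughout, comparing about 875 sequences with 475. Those two shares should be equal apart from sampling error, provided the other sequencing criteria stayed the same. Adding a covariate for the protocol change will not work, since it coincides exactly with period. If you want a share that includes GII-2, reconstruct both periods at submission level using the separate PCR records, after checking that testing coverage was comparable.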